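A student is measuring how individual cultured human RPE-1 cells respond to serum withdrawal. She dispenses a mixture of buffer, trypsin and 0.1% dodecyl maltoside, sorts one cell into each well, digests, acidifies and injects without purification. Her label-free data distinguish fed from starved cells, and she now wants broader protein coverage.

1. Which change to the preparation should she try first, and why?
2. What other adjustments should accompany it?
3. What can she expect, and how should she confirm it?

**Answer 1.** She should add fresh dithiothreitol (DTT), beginning with 1 mM, to her mixture and leave the cysteines unalkylated. Her present recipe loses cysteine peptides to disulfides and oxidation. DTT prevents this during digestion, while rapid acidification to about pH 2 and cold holding preserve the thiols until injection. Alkylation adds handling and is needed only if the peptides will become neutral or basic again.

**Answer 2.** The essential adjustment is to specify unmodified cysteine in the search, because the common carbamidomethyl default would miss everything she has rescued. She can also supplement trypsin with Lys-C to lower missed cleavages, and cut the detergent to 0.01%, which can give similar recovery with less buildup in the LC.

**Answer 3.** Cysteine peptides should appear, adding perhaps one precursor for every five or six she already has, and several percent more proteins. The evidence is limited and laboratories disagree, so she should run DTT-free wells beside a few DTT concentrations. Using comparable cell sizes, random run order and no match-between-runs, she should count cysteine precursors, total identifications and missed cleavages.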